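An immunoblot for curli is meant to tell you whether a sample contains this bacterial fibre. Acid first breaks it into subunits that can enter a gel. Yet a treatment sufficient for cultured bacteria can give no band from curli-laden gut tissue, possibly because debris shields the fibres.

Now take TIM-3, a receptor on human T cells. Antibodies applied to intact cells can report a decline during culture while the total rises, because older cells keep much of it inside. In both cases, we measure only what the reagent can reach.

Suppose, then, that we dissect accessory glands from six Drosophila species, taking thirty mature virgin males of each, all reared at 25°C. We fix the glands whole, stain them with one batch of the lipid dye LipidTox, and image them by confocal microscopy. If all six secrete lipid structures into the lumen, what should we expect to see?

Like the antibody, our dye has a boundary to cross, here the gland wall. Its permeability differs between species, so some lumens may stay dark in all thirty males. We can't predict which, and we might mistake them for evolutionary losses.

A negative from intact glands must therefore be coded as unknown. The immunologist gets in with detergent, but that could extract our lipid, so we puncture the wall and restain, checking that the secretion stays put. We write "absent" only when the exposed contents fail with both LipidTox and a second dye, LysoTracker Deep Red, and label-free imaging shows no comparable structures.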